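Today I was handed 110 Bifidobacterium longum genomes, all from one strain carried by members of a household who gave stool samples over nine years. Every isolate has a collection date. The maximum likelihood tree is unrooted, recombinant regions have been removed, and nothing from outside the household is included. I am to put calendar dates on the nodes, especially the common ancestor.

A quick answer could attach a confident date to the wrong ancestor. If I let TreeTime choose the root, or run rtt before node.dating, I am relying on a regression that treats related tips as independent. A misplaced root then forces durations onto branches that their substitution counts cannot support. Even with a strict clock, something like one or two fits in five may fail diagnostics, whereas a correct root or joint estimation leaves only a few percent failing. That expectation comes from narrow simulated conditions, so I need to check my own fit.

I will use the regression only to look for temporal signal, since a high R² cannot confirm the root. Then I will convert branch lengths to substitutions and let BactDating search for the root while dating: `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. LSD or treedater with root search would also do.

Afterwards I will run DiagnoDating's posterior predictive check and test residuals on posterior trees. If either fails, I will inspect extreme branches and consider rate variation or leftover recombination. Passing will not prove my dates right.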